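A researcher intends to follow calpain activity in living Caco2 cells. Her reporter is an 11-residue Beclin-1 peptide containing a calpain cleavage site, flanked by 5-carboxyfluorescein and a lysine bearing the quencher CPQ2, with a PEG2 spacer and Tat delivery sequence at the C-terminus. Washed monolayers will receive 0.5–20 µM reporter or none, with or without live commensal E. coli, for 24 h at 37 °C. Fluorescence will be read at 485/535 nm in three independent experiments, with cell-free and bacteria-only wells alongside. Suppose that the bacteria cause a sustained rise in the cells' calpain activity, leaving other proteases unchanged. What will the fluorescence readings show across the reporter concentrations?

I'll follow the reporter from the medium inwards. Tat carries some into cells, where part stays in endosomes and part reaches cytosolic calpain. Could Tat prevent cleavage? It would have to block it almost completely to hide a sustained rise. Calpain recognises residues close to the cut, and Tat sits beyond the quencher on a flexible spacer, so I doubt that it does.

Some reporter will instead meet brush-border, lysosomal or bacterial proteases. Cuts within Tat leave the dye quenched, while cuts between dye and quencher add background. Other cellular proteases are unchanged, and the bacteria-only wells estimate the bacterial share. This should shrink the fold difference, but would erase it only if nearly all the reporter were consumed, which seems unlikely across a fortyfold range of end-modified peptide.

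The fluorescent fragment may then leak out, but it still counts if the whole well is read. Its brightness does depend on pH, and bacterial overgrowth that drove the medium towards pH 6.5 could roughly halve it. Monolayers sustaining a response for 24 hours suggest a controlled, buffered coculture, but I would check the final pH and equalise it if the bacterial wells have acidified.

I expect fluorescence to rise with reporter concentration and, at comparable pH, to be higher with E. coli after background subtraction. The gap should be small near 0.5 µM, absent without reporter and clearest at the middle and upper concentrations, although it will probably understate the fold rise in calpain activity.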